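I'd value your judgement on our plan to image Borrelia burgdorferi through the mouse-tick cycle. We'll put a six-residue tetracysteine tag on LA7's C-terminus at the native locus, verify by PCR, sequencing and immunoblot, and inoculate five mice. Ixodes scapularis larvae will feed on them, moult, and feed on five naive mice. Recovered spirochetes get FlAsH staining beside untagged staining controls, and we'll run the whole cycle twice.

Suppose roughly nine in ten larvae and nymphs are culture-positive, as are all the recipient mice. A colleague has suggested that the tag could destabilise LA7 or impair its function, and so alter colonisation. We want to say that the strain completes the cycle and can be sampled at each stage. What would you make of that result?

The colleague's concern has a reasonable basis, since LA7 is a lipoprotein that contributes to survival in ticks, and added cysteines could affect its folding or interactions. However, six residues at the C-terminus are a small change, far in sequence from the N-terminal lipidation signal, and the immunoblot would reveal substantial loss of protein. To overturn the proposed claim, a defect would have to interrupt acquisition, survival through the moult or transmission. Roughly 90% positive larvae, a similar proportion of nymphs and infection of every recipient mouse show that each step succeeds. A subtler reduction in bacterial burden could go unnoticed by culture, but would matter only for a claim of wild-type fitness or normal LA7 function.

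A second possibility is that bacteria lose the tag and untagged descendants complete the cycle. For a verified chromosomal insertion, that would require a rare variant to take over in both runs, which is unlikely. FlAsH signal above the untagged controls in recovered spirochetes would also argue directly against it.

The result therefore supports the statement as intended: the tagged strain completes the mouse-tick-mouse cycle and can be recovered at each stage sampled. It should be reported with the numbers of positive ticks and mice from each run, alongside the staining results. A parallel cycle with the parental strain is unnecessary for that conclusion, and would be needed only to say that the two strains colonise equally well.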